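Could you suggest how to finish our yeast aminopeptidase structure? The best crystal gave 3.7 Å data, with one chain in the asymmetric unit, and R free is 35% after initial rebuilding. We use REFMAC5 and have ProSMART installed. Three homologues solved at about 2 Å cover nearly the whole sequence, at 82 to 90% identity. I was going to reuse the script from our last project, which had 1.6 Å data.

Check that script's hydrogen line and change it to MAKE HYDROGEN NO. Although riding hydrogens cost no parameters, at your resolution they typically cost around half a percentage point of R free. This is an unexplained tendency that may depend on your version, so try a matched pair of jobs if you want them for clash relief.

Use WEIGHT AUTO, and resist replacing it with a cautious fixed number, which generally does worse.

Next, rank your homologues by global plus local r.m.s.d. to your model, and make ProSMART restraints from the closest. Give it 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, without jelly-body. Feed the result into a separate 20-cycle job, swapping the external restraints for RIDGE DISTANCE SIGMA 0.01. You are first borrowing good geometry and then letting your reflections adjust it.

Repeat with the other homologues, singly and combined, and judge R free alongside the MolProbity percentile. A drop of two or three points is realistic. Then rebuild from the difference map.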